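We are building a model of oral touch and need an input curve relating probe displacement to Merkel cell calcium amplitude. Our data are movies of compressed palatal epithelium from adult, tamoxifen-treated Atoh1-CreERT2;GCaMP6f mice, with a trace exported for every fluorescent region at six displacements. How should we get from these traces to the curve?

A curve fitted straight to these traces could describe the wrong cell type. To see why, split the background-subtracted fluorescence into Merkel and other sources. If Merkel cells supply a fraction p of the baseline, and the two populations change fractionally by M and N, then

ΔF/F0 = pM + (1 − p)N.

This reliably approximates M only when p approaches one. In adult oral epithelium, Atoh1-CreERT2 can label mostly non-Merkel cells, making p small. Those cells respond to compression too, so N is positive, and a convincing curve can appear even when M is zero.

One trace cannot separate two unknown responses, so p must be raised experimentally:

1. Record with VGLUT3-Cre driving GCaMP6f.
2. Costain for GFP and keratin 8 (K8), and check that nearly all GFP-positive cells carry this Merkel marker.
3. Extract traces from individual cell bodies, restricting any gingival data to clusters.
4. Fit their peak ΔF/F0 against displacement.

Support for the Atoh1 problem is narrow, so stain your original cross too. Admit old traces only from cells confirmed as K8-positive.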